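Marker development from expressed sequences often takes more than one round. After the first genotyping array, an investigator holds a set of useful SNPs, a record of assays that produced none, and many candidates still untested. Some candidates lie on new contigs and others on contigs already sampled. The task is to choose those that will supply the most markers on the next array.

Rank candidates by what happened previously on their contig, because unproductive assays are not equally discouraging. Failure is usually local, so a new site clear of the old oligos performs about as well as an untried contig. Use both groups first. Monomorphism tends to recur, probably because the same misleading reads support several predictions. Use those contigs last, expecting roughly two-thirds as many markers per assay. This ratio is tentative and assumes adequate earlier sampling, so verify it by multiplying assay success by the polymorphic fraction of working assays in each group.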